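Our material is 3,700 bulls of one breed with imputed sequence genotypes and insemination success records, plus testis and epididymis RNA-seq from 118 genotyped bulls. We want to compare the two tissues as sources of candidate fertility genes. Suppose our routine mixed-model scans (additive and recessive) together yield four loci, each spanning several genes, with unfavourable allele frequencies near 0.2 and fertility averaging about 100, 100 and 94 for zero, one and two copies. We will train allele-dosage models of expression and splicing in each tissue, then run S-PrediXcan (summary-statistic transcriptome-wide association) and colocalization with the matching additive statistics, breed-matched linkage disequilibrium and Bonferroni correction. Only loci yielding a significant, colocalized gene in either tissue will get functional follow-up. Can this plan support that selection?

Breed-matched linkage disequilibrium and Bonferroni correction cover my usual worries about false positives. But this rule also discards loci, so I need to know whether a real one would pass.

Means of 100, 100 and 94 describe a recessive effect, whereas S-PrediXcan will receive additive statistics. At an allele frequency of 0.2, about 4% of bulls, or 148, are unfavourable homozygotes. The locus variance is 0.04 × 0.96 × 36, or 1.38. The additive slope is 6 × 0.2, or 1.2, giving an additive variance of 0.32 × 1.44, or 0.46. Additive coding therefore keeps a third of the signal, shrinking z-scores to about 58% of their recessive values.

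Could that still suffice? With 10,000 to 100,000 expression and splicing tests, I need z of roughly 4.6 to 5.0. A convincing recessive z of 6 becomes about 3.5. Even a predictor that perfectly tracks the causal allele needs a recessive z of 8 to 9 for an even chance of passing. Very strong loci could get through, but discovery does not guarantee that strength, and colocalization would use the same weakened signal.

Would failure at least argue against a regulatory mechanism? I don't think so, because expression could fall with each copy while fertility suffers only below a threshold. The dosage models could be correct and still miss the gene. Nor would I retrain them recessively, with only about five homozygotes expected among 118 bulls. The mismatch is on the fertility side, and it could make both tissues look uninformative.

So the plan cannot support that selection. I would keep all four loci for follow-up, ranking genes and tissues by colocalizing the recessive fertility signals with the dosage-based expression and splicing signals, and treating additive S-PrediXcan as supporting evidence only.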